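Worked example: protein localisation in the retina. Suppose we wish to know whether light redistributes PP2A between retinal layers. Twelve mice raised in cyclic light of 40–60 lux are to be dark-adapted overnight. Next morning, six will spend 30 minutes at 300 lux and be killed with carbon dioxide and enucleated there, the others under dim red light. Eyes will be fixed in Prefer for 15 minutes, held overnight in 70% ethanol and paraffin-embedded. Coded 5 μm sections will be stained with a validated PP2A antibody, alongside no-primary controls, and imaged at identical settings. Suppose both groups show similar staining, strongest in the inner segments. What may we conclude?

Your comparison depends on fixation holding PP2A where it was at death. Immersion fixation and paraffin processing were developed for cut tissue pieces, and rely on fixative reaching the cells before the antigen moves or washes out. An intact eye has a scleral barrier, and 15 minutes is brief. However, mouse sclera is only tens of micrometres thick, the photoreceptors lie just inside it and the choroid, and Prefer is a fast-acting glyoxal fixative. The ethanol then continues to immobilise protein. To erase a real difference, PP2A would have to relocate almost completely within those first minutes, which is unlikely for a bulk shift between layers.

Light history could also blur the comparison, but each group is enucleated under its own lighting, and 300 lux is well above both darkness and the rearing level. Arrestin staining on spare sections would conveniently confirm the response.

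You may conclude that PP2A is most concentrated in the inner segments, as judged by staining, and that 30 minutes at 300 lux causes no detectable redistribution between retinal layers. That leaves open small shifts, movement between membrane and cytosol within a layer, changes in activity, and responses to brighter or longer exposure.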